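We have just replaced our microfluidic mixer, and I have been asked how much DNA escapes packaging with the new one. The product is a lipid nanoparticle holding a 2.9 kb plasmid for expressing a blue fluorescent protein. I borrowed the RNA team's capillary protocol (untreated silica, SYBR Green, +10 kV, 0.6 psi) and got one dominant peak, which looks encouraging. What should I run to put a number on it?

Rerun at −10 kV with 0.6 psi forward pressure, after a one-minute dynamic neutral coating rinse to suppress electroosmotic flow. Unpackaged plasmid should then emerge well before the particles. The borrowed protocol works for mRNA, but it carries free plasmid and stained particles past the detector together, so your single peak cannot demonstrate good packaging. Experience with the reversed setup is limited, so confirm the leading peak with a plasmid spike. Then calibrate intact and propanol-disrupted aliquots with matrix-matched standards, correct for dilution, and report 100 × free concentration / total concentration.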